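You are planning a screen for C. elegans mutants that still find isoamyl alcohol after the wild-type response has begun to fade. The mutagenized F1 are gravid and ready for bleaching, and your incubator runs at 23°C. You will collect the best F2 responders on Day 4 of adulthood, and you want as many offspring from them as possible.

Give 25 µM FUdR from 48 to 72 hours after bleaching, then wash the worms onto seeded, drug-free plates.

1. What must follow selection? Mate the responders with unmutagenized Day 1 males, because their own sperm are nearly gone.

2. Why not simply add males and avoid a drug that blocks hatching? Brief exposure followed by withdrawal can leave aged hermaphrodites producing more offspring than mating alone would.

3. How much gain should you expect? Evidence is limited, so first count viable offspring from pulsed and untreated Day 4 wild type, with and without males.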